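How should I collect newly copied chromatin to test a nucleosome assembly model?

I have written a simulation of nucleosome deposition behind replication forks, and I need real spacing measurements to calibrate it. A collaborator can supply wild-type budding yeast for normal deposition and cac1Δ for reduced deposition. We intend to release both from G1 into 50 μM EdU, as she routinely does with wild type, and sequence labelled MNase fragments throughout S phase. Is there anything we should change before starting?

Best answer: Change the label. That dose can trigger the checkpoint and badly obstruct replication in cac1Δ, so your model could mistake stress for slow deposition.

Use isotopes for both strains, since they preserve DNA chemistry. Grow cells with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until fully heavy, arrest them in G1, and release into light medium without EdU. Fix timed samples, digest with MNase, and separate the purified DNA on CsCl gradients. Sequence the heavy-light (copied) and heavy-heavy (uncopied) fractions.

The mutant's sensitivity is documented only qualitatively, so check replication progress and checkpoint activation with and without EdU.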